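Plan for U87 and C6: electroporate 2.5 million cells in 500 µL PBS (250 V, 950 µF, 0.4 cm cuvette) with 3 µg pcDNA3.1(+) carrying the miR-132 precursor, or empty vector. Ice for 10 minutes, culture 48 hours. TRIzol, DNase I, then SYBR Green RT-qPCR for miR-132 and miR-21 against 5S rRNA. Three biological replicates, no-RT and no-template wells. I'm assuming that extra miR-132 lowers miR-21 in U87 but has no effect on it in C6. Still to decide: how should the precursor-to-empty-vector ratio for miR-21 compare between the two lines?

A misleading result here would most plausibly be an unchanged miR-21 level in both lines despite clean control wells and raised miR-132. The unseen step would be delivery. A minority of transfected cells can raise bulk miR-132 greatly, while the remainder keep their miR-21. As a rough illustration, halving miR-21 in 40% of cells gives a ratio of 0.8, whereas 10% delivery gives 0.95. The pulse is conventional for mammalian cells, although the DNA dose is modest, so dilution is likely but complete masking is less so. A parallel GFP electroporation would measure this and show whether C6 received comparable delivery.

Electroporation stress or the backbone could also shift either microRNA. However, empty-vector cells receive the same pulse, ice incubation and backbone, followed by 48 hours of recovery. Each ratio is calculated within one line, so these shared effects should largely cancel. Reversing the comparison would require a substantial insert-specific artefact, which nothing here suggests.

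Under the stated assumption, the precursor-to-empty-vector ratio for miR-21 should be below one in U87 and about one in C6. The U87 decrease may be modest, because the bulk measurement understates the change within transfected cells.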